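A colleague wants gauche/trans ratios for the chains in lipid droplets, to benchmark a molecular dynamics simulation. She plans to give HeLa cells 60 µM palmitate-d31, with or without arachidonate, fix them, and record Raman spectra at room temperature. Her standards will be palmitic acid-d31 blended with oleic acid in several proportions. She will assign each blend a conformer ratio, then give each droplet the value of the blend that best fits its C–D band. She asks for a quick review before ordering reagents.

The detail that matters is that free fatty acids will stand in for the droplets of palmitate-loaded cells. In fixed HeLa cells at this dose, those droplets have a narrow, low-wavenumber C–D peak near 2100 cm⁻¹. The acid blends fail to reproduce it, perhaps through incomplete mixing. Their spectra do vary with proportion, so the calibration will look sound, but no proportion gives the right shape. Her conformer ratios would inherit that error and pass it to the benchmark.

She should use unlabeled dioleoylphosphatidylcholine (DOPC) mixed with dipalmitoylphosphatidylcholine-d62 (DPPC-d62). Although droplets are mostly neutral lipid, DOPC/DPPC-d62 ratios of 0 to 8 span nearly the whole cellular range. Palmitate alone gives droplets resembling almost pure DPPC-d62, and adding arachidonate moves them toward the DOPC-rich end.

1. Dry spots of both the phospholipid and the acid mixtures at ratios of 0, 1, 2, 4 and 8, and measure several positions on each at the imaging temperature.
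2. Overlay fixed-cell droplet spectra from both treatments. Require agreement between positions and a close match to both extremes, allowing for the most ordered droplets peaking slightly below pure DPPC-d62.
3. Once that holds, prepare phospholipid spots in ratio steps of 0.5 and measure about ten positions each.
4. Normalize over 2000–2300 cm⁻¹ and interpolate between ratios.
5. Fit each cell spectrum as reference plus background and a linear baseline.

The fitted ratio is an index of order. It does not give droplet composition, and turning it into a gauche/trans value requires a separately justified conformer assignment for the phospholipid references. Droplets beyond either end should be reported as out of range, with no conformer value.

The recommendation is to add DOPC and DPPC-d62 to her order and complete the overlay before sending any numbers to the simulators.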